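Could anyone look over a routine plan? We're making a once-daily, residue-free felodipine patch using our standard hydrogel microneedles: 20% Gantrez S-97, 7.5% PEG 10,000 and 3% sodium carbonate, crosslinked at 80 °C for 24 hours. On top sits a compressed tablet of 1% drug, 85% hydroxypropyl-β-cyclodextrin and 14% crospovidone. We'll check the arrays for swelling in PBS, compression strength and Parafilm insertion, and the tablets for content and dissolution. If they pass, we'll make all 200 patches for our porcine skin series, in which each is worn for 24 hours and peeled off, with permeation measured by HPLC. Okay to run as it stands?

Felodipine is poorly soluble, but that large cyclodextrin excess should help, and your dissolution test will catch a shortfall. The drug never sees the 80 °C cure, and its light sensitivity needs only normal handling. Compression and Parafilm testing reasonably cover dry insertion.

What those checks leave open is whether the needles come out whole after a day. You test swelling in PBS, whereas the worn array sits under a tablet that is 85% cyclodextrin, dissolving in very little fluid. The gel will therefore meet something closer to a syrup than a buffer, and I would not assume it behaves the same way.

Your network is held together by ester links between Gantrez and PEG. Sodium carbonate neutralizes some of the acid groups and reduces crosslinking, giving high swelling at the expense of wet strength. Concentrated hydroxypropyl-β-cyclodextrin can enter that loose network, compete for hydrogen bonds and change how water is distributed. It might merely reduce swelling osmotically, but it could also soften the gel or stress the needle bases enough for them to tear on peeling. I am unsure of the mechanism and cannot say failure is more likely than not. Still, every component could pass your tests, and HPLC could show good permeation, while polymer stays in the skin. That would defeat the residue-free claim.

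I would hold off making all 200. First run a few complete patches on porcine skin for the full 24 hours, alongside arrays carrying your usual cyclodextrin-free reservoir, then peel them and examine both the arrays and the skin under magnification for missing needles or gel. If they come away intact, proceed as planned. If only the cyclodextrin patches break up, lower the cyclodextrin load before scaling up.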